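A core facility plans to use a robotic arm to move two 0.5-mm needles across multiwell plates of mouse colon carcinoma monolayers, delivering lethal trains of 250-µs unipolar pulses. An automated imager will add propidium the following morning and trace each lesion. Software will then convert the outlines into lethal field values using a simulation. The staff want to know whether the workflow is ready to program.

**How does each value arise?** Strong fields kill nearby cells, and the software multiplies the simulated 1-V field at the stained edge by the applied voltage.

**What does this workflow overlook?** These trains make thin cathodes release unmodeled gas. Lesions also peak at 2–4 hours, so any overnight shrinkage raises the estimate.

**What should staff program?** Outcomes differ between labs, so include a trial plate checking gas and early versus next-day borders. As the default, mount a 1.2-mm cathode, update the simulation and schedule staining at 2–4 hours.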